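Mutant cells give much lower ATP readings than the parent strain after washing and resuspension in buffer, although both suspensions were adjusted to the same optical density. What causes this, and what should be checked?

Most likely the mutant loses ATP faster during washing, especially if the mutation affects respiration or ATP synthase, because the parent can keep making ATP from its reserves. Quench samples directly from the culture, just after washing, and ten minutes after adding back about 10 mM glucose. A gap that appears on washing and closes with glucose indicates depletion, so sample directly or keep substrate in the buffer. A gap already present in culture suggests a smaller pool or fewer live cells.

Equal optical density need not mean equal living biomass, so check protein and viable counts, and assay the supernatant for leaked ATP. If cells are leaking, wash gently in osmotically matched buffer at growth temperature. If these checks are normal, compare a second extraction method and recovery of an ATP spike.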